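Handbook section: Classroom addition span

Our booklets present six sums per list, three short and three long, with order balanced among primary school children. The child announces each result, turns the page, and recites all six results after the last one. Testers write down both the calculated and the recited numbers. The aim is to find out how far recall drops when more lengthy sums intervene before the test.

These records arise from a fixed mix, so answers followed by more long sums come disproportionately from short sums.

1. Record each answer's own sum length. Children recall multi-step answers worse even without extra waiting, which can conceal forgetting.
2. Compare delays only at matching position and own length, because balanced order leaves this bias in place.
3. Estimate own length and later long sums as separate logistic predictors, alongside child, position and session, so that neither hides the other.
4. Vary lengths independently in new booklets, because fixed mixes entangle earlier, own and later lengths.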